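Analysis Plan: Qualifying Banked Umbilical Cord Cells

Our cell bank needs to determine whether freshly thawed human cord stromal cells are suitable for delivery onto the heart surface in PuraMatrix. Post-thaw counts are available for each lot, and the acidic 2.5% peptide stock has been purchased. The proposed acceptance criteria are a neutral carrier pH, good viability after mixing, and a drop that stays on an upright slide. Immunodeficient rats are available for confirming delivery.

The neutral pH requirement will be removed, because these criteria together favor a coat that fails. Peptide neutralized with NaOH aggregates and kills more cells. Once sonicated, it can meet all three criteria yet largely vanish from a beating heart within an hour.

Each lot will instead be suspended in Hanks' balanced salt solution and combined, immediately before use, with an equal volume of unneutralized peptide in about 10% sucrose. Final peptide levels will be 0.8%, 0.9% and 1.0%, avoiding weaker gels that slip and the toxicity expected from 1.2% upward. A pH of 4–5 will be recorded as normal.

Stromal cells usually withstand this acidity for an hour, but that is unconfirmed for thawed cord cells. We will therefore calculate the dead-cell percentage in gel minus that in saline at 10 and 60 minutes. Formulations with survival comparable to saline will advance if 20 µL holds on a vertical slide for five minutes. Final acceptance will depend on labeled cells remaining on the heart one hour after chest closure.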